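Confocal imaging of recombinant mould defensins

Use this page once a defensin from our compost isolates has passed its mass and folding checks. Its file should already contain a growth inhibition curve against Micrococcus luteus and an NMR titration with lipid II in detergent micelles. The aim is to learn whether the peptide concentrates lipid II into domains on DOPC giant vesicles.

1. Treat the pentapeptide as involved until bilayer data say otherwise, since micelles can miss real contacts.
2. Use lipid II with NBD clicked onto the tail's omega end. The conventional lysine attachment can hide clustering completely when a defensin engages the stem.
3. Image vesicles holding about 0.4 mol% probe with and without peptide, so that only induced domains count.
4. Confirm assembly by atomic force microscopy on 1 mol% native lipid II, including lipid II-free controls. Evidence on label placement is sparse, and neither site is guaranteed harmless.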